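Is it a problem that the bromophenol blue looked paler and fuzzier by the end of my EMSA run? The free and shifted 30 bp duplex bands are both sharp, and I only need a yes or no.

No. Bromophenol blue is a small dye that diffuses during a run, so it normally ends up paler and fuzzier. Your sharp free and shifted bands show that the gel ran well, so go ahead and use the result.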